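Three minutes in dilute peroxide can sharply reduce the current through a channel carrying two engineered cysteines. I'd have put that down to their linking. According to my reading, though, one cysteine alone can account for some inhibition, possibly through irreversible oxidation, and the unmodified channel gives no warning of it.

Honey assays have a similar weakness. Catalase is meant to remove only peroxide's antibacterial effect, but can also relieve inhibition by methylglyoxal, for reasons still unsettled. Showing that it destroys peroxide won't expose this. In each case, sensible controls pass while an unintended action swells the estimate.

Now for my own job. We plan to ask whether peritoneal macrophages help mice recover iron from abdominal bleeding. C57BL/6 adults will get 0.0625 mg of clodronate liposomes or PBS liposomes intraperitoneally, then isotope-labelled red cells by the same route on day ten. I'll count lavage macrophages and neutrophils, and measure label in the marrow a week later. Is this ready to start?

My checks likewise look only where the treatment is supposed to act. Anything else it changes along the iron's path will be charged to the cavity. Kupffer cells are my unpaired cysteine, or my methylglyoxal: they capture liposomes that drain into blood, and they recycle iron. If their turnover impairs recycling, I'll overstate the cavity's contribution. I don't know that it does, but this design couldn't tell me.

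So it isn't ready. Our dose can give a lavage free of resident macrophages, with no overt neutrophilia, while removing most Kupffer cells in a day and probably some omental macrophages. Later liver counts could fool me, because TIM4-negative replacements fill the gap.

I'll add liver and omentum at 24 hours, day ten and the endpoint, gating Kupffer cells without requiring TIM4 and then scoring the positive fraction. An extra depleted group will get 100,000–200,000 congenic cavity macrophages on day eight, and I'll check where they settle and whether they restore iron recovery.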